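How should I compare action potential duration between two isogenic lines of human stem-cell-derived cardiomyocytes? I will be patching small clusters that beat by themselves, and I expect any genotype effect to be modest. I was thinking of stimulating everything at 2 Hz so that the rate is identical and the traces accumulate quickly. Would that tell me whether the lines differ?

It could leave you with a false negative. Paced clusters can look alike even though their spontaneous action potentials differ in duration. This is known for immature clusters of one background with a particular KCNH2 variant combination, which is reason to check your lines. Also, from about 2 Hz, slower-repolarising clusters can stop following, biasing the sample you keep.

Make spontaneous and paced duration at 90% repolarisation your two prespecified endpoints, and correct for two tests. With a perforated patch and no holding current, record stable spontaneous beating first. Average ten or more consecutive beats for duration, cycle length, upstroke velocity and take-off potential, the voltage just before the upstroke. Take-off matters because stimulation probably hides the difference by arriving before the lines drift to different voltages. If the longer-duration line also beats more slowly, compare clusters at overlapping cycle lengths.

Next, pace near 1 Hz with 3 ms pulses at 1.2–1.3 times threshold until duration settles, noting the fraction captured. Report both conditions before calling the lines alike.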